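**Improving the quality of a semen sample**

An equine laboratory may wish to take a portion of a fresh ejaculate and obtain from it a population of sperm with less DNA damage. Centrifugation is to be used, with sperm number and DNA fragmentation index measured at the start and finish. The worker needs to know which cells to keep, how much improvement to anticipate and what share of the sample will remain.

Good stallion sperm mostly have densities between those of 20% and 30% iodixanol, while dead and DNA-fragmented sperm mostly lie between 30% and 40%. A conventional 40% cushion consequently retains both and barely changes fragmentation.

Dividing them at 30% reduces the index by around two-thirds. Slightly over half the sperm remain, falling to about a fifth when initial fragmentation is high. Adjust the semen to 30% iodixanol, layer it above 40% and beneath 20%, centrifuge at 1,000 × g for 20 minutes, and keep the band at the 20%/30% interface.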